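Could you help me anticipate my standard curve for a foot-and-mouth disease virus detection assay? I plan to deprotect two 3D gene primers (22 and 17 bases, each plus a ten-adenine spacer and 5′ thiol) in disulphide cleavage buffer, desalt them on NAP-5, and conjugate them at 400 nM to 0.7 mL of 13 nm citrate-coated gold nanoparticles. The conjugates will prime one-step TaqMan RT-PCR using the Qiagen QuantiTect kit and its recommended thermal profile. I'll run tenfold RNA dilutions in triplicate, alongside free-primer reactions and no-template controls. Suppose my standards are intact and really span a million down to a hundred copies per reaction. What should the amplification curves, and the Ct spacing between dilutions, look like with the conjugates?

You should see roughly parallel sigmoid curves, spaced about 3.3 to 3.6 cycles per tenfold dilution. Your five standards should therefore span about 13 to 14 cycles and give a straight standard curve. Triplicates will scatter most at a hundred copies, and the no-template controls should stay flat.

That spacing corresponds to 90 to 100% efficiency, which is reasonable because the 5′ attachment leaves the 3′ ends free and the adenine spacer holds the priming sequence away from the gold.

Could buffer salt and repeated heating aggregate the particles? Bare citrate gold would clump, but yours will carry roughly a few dozen strands each, assuming a typical 10 nM colloid, giving electrostatic and steric protection. To distort the spacing, aggregation would have to make primers limiting before the threshold is reached. That is unlikely, especially since any strands released by heating still prime normally.

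Gold may lower the fluorescence plateau or shift Ct slightly relative to free primers, so read unknowns against the conjugates' own curve.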